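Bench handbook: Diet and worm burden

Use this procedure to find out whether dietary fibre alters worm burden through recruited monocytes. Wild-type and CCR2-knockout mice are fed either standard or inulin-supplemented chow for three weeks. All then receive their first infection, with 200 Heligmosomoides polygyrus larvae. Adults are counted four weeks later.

1. Pilot a few knockouts on each diet. They can die with gut bleeding as larvae emerge on days 7–9, and rates are uncertain.
2. Set humane endpoints and monitor closely on days 6–10 to limit suffering.
3. If deaths occur, compare genotypes on days 5–6, because both knockout groups could disappear before week four. This measures establishment only. Comparing adult burdens would need a separately piloted lower dose for all groups.
4. Report survival with burdens, and mark lost groups unavailable, because zero means the worms were cleared.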